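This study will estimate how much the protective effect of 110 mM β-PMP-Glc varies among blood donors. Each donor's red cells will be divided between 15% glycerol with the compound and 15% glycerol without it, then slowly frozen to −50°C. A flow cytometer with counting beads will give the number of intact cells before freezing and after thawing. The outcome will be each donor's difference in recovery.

Both members of each pair will stand for eight timed minutes at room temperature between mixing and cooling. Freezing at once, or after a short stay on ice, removes the compound's benefit and would make donors look unresponsive. With 5–10 warm minutes, expect roughly half the cells back, against about a third from glycerol alone. Additions will be staggered, since survival declines again by half an hour. Pairs that miss the window will be prepared afresh, and donor variation will be estimated from treated minus control recovery in correctly timed pairs.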